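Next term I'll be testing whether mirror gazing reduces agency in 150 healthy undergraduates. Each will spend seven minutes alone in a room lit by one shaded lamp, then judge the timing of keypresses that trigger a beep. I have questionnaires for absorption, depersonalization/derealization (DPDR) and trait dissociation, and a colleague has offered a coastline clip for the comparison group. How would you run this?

Most people would take the coastline clip, since it looks so uneventful. But passive viewing in that room can raise DPDR in average and high dissociators, pulling your controls toward the mirror group and masking an agency effect.

1. Give controls seven minutes with a factual article, say on Dutch painting, by the same lamp. Tell them to keep reading until you say stop. Use the coastline only as a third condition.
2. Schedule the trait questionnaire for an earlier day.
3. Take separate DPDR and absorption ratings on arrival, after the seven minutes and after the keypresses. Readers may well become absorbed too.
4. Keep the timing task prompt and short, ideally finishing within ten minutes. Add an agency questionnaire, since high dissociators may report low agency even after reading.
5. Fit condition × time × trait to the repeated ratings. With three arms, test reading against the other two, then coastline against mirror.
6. Examine readers' DPDR at low, average and high trait levels, because this control is not yet well established. Any rise makes a null agency result inconclusive.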